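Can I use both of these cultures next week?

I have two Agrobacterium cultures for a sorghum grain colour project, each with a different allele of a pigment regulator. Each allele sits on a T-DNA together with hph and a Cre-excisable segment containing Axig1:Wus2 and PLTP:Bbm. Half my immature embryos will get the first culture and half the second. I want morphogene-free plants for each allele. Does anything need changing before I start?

No, go ahead with both. Axig1 becomes a concern when one culture supplies the trait and another supplies the morphogenes. WUS then has to reach adjacent trait-only cells, which calls for a strong promoter like PLTP.

Although you have two cultures, each delivers its allele and the morphogenes on one T-DNA. The cell you want to regenerate therefore makes WUS itself, and modest expression is enough. Infect the two batches, trigger excision and select on hygromycin as you normally would. Then use PCR to confirm that each plant kept its allele and lost the morphogenes.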